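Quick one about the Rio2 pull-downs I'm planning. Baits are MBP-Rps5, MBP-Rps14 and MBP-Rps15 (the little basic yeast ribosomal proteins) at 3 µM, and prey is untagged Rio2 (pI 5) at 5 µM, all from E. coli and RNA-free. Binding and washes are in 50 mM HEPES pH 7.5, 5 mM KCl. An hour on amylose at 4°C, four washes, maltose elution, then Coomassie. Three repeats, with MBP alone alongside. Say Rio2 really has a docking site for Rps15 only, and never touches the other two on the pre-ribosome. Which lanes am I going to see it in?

Let's put the charges on the board. At pH 7.5, Rio2 is negative, while all three ribosomal proteins are strongly positive. Without RNA, the surfaces that normally grip phosphate are free to grip an acidic protein.

Would that attraction survive washing? At 150 mM salt much of it might be screened, but we have 5 mM KCl, and even with the HEPES our ionic strength is only roughly 30 mM. We also have micromolar proteins, bait concentrated on beads, and washes that are just as low in salt. That should retain enough Rio2 to see with Coomassie. MBP alone won't expose the problem, because it is itself acidic and lacks the basic surface.

So we should expect Rio2 in all three fusion eluates, Rps5, Rps14 and Rps15, with little or none in the MBP lane. Rps15 may be strongest, but intensity won't reliably identify the docking partner. We should repeat binding and washes at 150 mM KCl, with a series up to about 300 mM, and add an unrelated basic MBP fusion. Rps15 holding on after the others let go would support a specific site.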